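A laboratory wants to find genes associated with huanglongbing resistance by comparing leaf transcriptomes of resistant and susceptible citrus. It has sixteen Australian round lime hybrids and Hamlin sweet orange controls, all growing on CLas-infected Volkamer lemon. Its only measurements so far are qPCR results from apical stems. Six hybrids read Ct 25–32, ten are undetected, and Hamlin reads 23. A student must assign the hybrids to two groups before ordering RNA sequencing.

**1. Most people would first put the six stem-positive hybrids in the susceptible group. Why is that unsafe?**

A scion on an infected rootstock can carry bacterial DNA right to its tip, occasionally at nearly Hamlin's level, yet have negative leaves and noninfectious budwood. The likely reason is that bacteria arrive from below and qPCR detects them even when dead. Grouping by stem Ct could place resistant hybrids on both sides and blur the expression differences being sought. A stricter cutoff would not prevent this.

**2. What should the student measure before assigning groups?**

She should test all hybrids alongside Hamlin, initially reading Ct up to 34 as positive, 34–36 as suspect, and above 36 as negative. First she confirms each rootstock's infection, accepting the common bark values of 28–33. She then tests midribs and young flush repeatedly, apart from stems, ideally across two years.

Meanwhile, she grafts two 3–5 cm apical budwood pieces per plant onto healthy sweet orange, assaying part of each. She tip-prunes the recipients at three months and tests their leaves at 12 and 24 months. Where practical, she roots cuttings early, before rootstocks decline, and tests their leaves ten months later.

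Last, having frozen leaves for RNA, she cuts each scion to 5 cm above the union and tests new leaves after 30 days, since regrowth draws bacteria upward.

**3. How should those results determine the sequencing groups?**

Hybrids with reproducible leaf infection or Hamlin-like transmission form the susceptible group. Those with negative leaves, regrowth, and recipients form the apparently resistant group, provided the controls became positive. Failed propagations are missing data, and unresolved hybrids stay out.

Evidence for this approach comes from few genotypes and cannot exclude low-level infection. She should therefore check whether her main findings hold with and without the stem-positive members of the resistant group.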